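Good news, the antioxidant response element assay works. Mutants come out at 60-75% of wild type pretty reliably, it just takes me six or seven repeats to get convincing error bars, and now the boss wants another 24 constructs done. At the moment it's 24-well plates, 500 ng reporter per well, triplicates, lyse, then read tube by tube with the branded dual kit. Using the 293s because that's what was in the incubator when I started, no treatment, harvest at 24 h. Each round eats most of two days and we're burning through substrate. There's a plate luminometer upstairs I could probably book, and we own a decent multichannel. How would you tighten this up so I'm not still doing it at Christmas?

Move to 96-well plates and the luminometer upstairs, but first spend a week widening the assay window. Untreated cells degrade most of their NRF2, so you are probably measuring mainly basal promoter activity. That could explain why the mutants lose so little and need so many repeats.

Run one pilot with wild type, a mutant that destroys the core element, and the empty vector. The day after transfection, add vehicle, 5 µM sulforaphane or 25 to 50 µM tBHQ for about 16 hours. Try your 293s alongside HepG2 if you can get them, since those usually respond well. Also compare 20 and 50 ng reporter per well, as excess plasmid can raise the background. Pick the condition that best separates wild type from the dead mutant without depressing Renilla. If induction is weak, cotransfect 5 to 10 ng of an NRF2 expression plasmid. Keep vehicle wells throughout, because basal and induced activity answer different questions.

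For the screen, reverse transfect about 20,000 cells per well with your chosen reporter amount, 2 to 5 ng Renilla and carrier DNA to 100 ng. Keep the DNAs at one concentration in a master plate so everything goes by multichannel. All 24 constructs, with and without inducer in triplicate, fit on three plates with wild type and controls on each. Use poly-D-lysine coating for 293s, which lift easily.

Lyse in 20 µl and read 10 µl in a white plate with 25 to 50 µl of each reagent instead of 100, after checking that the ratios hold. Your flash kit really needs injectors, so ask whether the reader has two. If not, buy a glow-type dual kit, which also lets you lyse directly in the medium.

Do three or four independent transfections, using a second DNA prep for at least one, and analyze log ratios relative to wild type on the same plate. Once the clones are ready, that is about a month including the pilot.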